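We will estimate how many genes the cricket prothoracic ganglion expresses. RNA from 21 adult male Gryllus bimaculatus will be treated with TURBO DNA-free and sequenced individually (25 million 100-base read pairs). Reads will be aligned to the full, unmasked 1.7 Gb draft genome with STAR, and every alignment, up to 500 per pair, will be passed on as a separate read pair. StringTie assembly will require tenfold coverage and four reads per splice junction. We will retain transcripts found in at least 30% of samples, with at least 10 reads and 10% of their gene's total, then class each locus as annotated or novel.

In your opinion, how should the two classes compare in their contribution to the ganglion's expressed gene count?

My first concern is what happens when one sequenced fragment can be counted 500 times. Tenfold coverage of a 1 kb transcript takes about 50 read pairs, only two per million in these libraries. Roughly a third or more of this genome is repetitive, and repeats enter RNA through transposon transcripts, untranslated regions and unspliced introns. If just 1% of pairs aligned to 100 places each, they would supply 25 million apparent pairs, as many as the whole library. Even a tenth of that, suitably spread, could lift tens of thousands of silent loci over the threshold. Against this, I would expect roughly 10,000 to 15,000 expressed annotated genes and perhaps a few thousand real unannotated ones.

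Would the filters help? Passing alignments on as independent pairs defeats StringTie's downweighting of multimappers. The same repeats will be expressed in most males, so appearing in seven of 21 samples is easy. Single-exon assemblies escape the junction rule, and a locus with one transcript automatically passes the 10% rule. DNase removes contaminating DNA, but these reads come from RNA.

I therefore expect novel loci to rival or outnumber annotated ones in the output, largely as an artefact, since gene annotations usually exclude repeats. Annotated genes probably make up most of the true count, and adding the two classes would overstate it. I would reassemble from uniquely mapped pairs, check novel loci against a repeat annotation, and count only those with unique support, reporting repeat expression separately by family.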